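A rule drawn from typical examples rejects genuine exceptions. Consider pruning a gene function vocabulary for plants. Deleting "epidermis development" as an animal term also removes a subcategory used for root genes. Reviewing the experimental evidence behind each conflict saves such labels, whereas automatic deletion leaves no sign of the loss.

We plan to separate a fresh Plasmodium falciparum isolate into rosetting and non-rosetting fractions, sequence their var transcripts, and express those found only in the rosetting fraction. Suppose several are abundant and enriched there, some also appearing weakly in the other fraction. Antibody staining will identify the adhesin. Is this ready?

The word "only" creates an automatic exclusion, so any true case with a mixed profile will be lost.

| Vocabulary | Isolate |
|---|---|
| Non-plant flag | Detection in the non-rosetting fraction |
| Deleted root function | Discarded adhesin |
| Experimental evidence | Functional assays |

The plan could therefore credit a bystander. In cultured lines, a rosetting-exclusive variant can stain almost every mature infected cell yet be a passenger, apparently displayed with the adhesin. Whether fresh isolates do this is uncertain.

Revise the plan to express NTS-DBLα from every abundant, enriched variant together, shared ones included. Test erythrocyte binding at 100 µg/ml and rosette disruption with 0.1–100 µg/ml IgG, and require both to agree with staining.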